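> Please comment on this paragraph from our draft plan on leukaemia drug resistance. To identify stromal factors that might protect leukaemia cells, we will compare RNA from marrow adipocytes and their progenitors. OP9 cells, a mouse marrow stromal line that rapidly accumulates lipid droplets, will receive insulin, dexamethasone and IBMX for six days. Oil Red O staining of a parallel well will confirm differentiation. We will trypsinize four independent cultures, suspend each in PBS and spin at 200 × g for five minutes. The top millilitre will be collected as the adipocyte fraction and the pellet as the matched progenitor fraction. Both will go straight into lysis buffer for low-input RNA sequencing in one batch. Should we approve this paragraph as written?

The comparison depends on the spin putting adipocytes at the top and progenitors at the bottom, so each step needs to be considered against that aim.

Trypsinization can induce stress transcripts, but it is brief and shared by both fractions, making it unlikely to ruin the comparison. Four independent cultures and one sequencing batch are also reasonable.

Flotation is less secure, because it sorts by whole-cell density. With lipid at about 0.91 g/ml, the rest of the cell near 1.06 and PBS near 1.005, a cell must be roughly 35% to 40% lipid by volume to rise. Mature adipocytes from tissue easily exceed that. From general knowledge of the line, however, briefly induced OP9 cells usually hold multiple small droplets in substantial cytoplasm. Many, possibly most, could stain convincingly with Oil Red O and still sink.

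The top millilitre would then contain a few unusually fatty cells, free lipid and material from ruptured cells. Low-input amplification could make respectable libraries from this, concealing the failure. Meanwhile, the pellet would contain the sinking adipocytes, diluting or distorting the differences being sought.

A denser medium might improve recovery, but it would not turn the pellet into progenitors. Even its lipid-free cells have spent six days in insulin, dexamethasone and IBMX, and may be partly committed or unresponsive. The extent of sinking is uncertain, but there is a high risk that neither fraction would match its label.

The paragraph should not be approved as written. It should drop flotation and compare differentiated cultures with parallel uninduced cultures, lysing four independent pairs directly in their wells and using the planned stain to report the proportion differentiated. Because dexamethasone and IBMX alter transcription in their own right, both arms should spend the last two days before harvest in the same inducer-free medium. The resulting candidates can then be described as factors enriched in adipocyte-rich OP9 cultures.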